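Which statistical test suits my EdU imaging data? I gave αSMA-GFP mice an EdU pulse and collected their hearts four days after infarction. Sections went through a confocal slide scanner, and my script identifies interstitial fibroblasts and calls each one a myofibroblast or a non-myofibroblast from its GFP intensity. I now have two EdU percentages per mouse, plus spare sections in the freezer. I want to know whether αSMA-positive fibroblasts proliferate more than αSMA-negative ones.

A paired analysis with the mouse as the unit is fine, but reclassify the cells first. On day 4, GFP is a fairly trustworthy positive call and a poor negative one: expect only about one αSMA-positive cell in five to show it. Your script probably files most myofibroblasts under "non-myofibroblast", which can hide a real difference. The green minority may also divide at an atypical rate. Adjusting the intensity cutoff cannot recover cells with no signal.

Your spare sections let you fix this.

1. Label GFP, αSMA protein and EdU together in day-4 tissue. Include markers that let you exclude leukocytes, endothelium and mural cells.
2. Choose thresholds from injured nontransgenic hearts, uninjured hearts and slides lacking one fluorophore each, with identical staining and scanner settings.
3. For every mouse, find the proportion of fibroblasts with αSMA (p), the proportion of αSMA-positive fibroblasts with GFP (s), and the proportion of GFP-positive fibroblasts with αSMA (v).
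4. Compute c = p(1 − s)/(1 − ps/v). This tells you how much of your old negative class was actually positive.
5. Retain the GFP calls only if s and v are above about 0.9 and c is below about 0.1, treating these as rules of thumb. Otherwise, classify by antibody, and drop GFP-positive cells from the antibody-negative class.
6. Inspect the αSMA channel in a sample of final negatives, ideally with Acta2 in situ hybridization as a further check. Then recalculate the EdU percentages and run your test.

By day 10, reporter and protein generally agree well in both directions, so a validated later harvest could use GFP. It would not tell you about proliferation on day 4, however.

Slow reporter onset is the probable explanation, though it has not been followed directly and the supporting evidence covers just one line. Let your own double staining decide.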